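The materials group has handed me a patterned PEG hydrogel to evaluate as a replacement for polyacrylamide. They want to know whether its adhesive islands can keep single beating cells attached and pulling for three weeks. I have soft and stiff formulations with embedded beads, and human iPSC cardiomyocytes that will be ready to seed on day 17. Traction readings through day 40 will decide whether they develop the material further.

Keeping the cells in lactate purification medium after seeding is my first decision. If I put them back in glucose, they may start out impressively strong and then weaken and die early, most of all on the stiff formulation. I could easily mistake that for failing adhesive and reject a good gel.

I'll make up glucose-free RPMI 1640 with 4 mm-independent supplements of glutamine and B27 containing insulin, and add sodium DL-lactate to 4 mM. No recovery in glucose is needed. For seeding I'll include 5 µM Y-27632 and 5% KnockOut Serum Replacement, wash them out 24 hours later, and then refresh the medium every second day.

I'll revisit saved positions on days 20, 30 and 40, pacing at 1 Hz and logging both relative force and the fraction remaining. Losing over half is expected even on soft polyacrylamide, so that alone won't condemn the material.

Experience with prolonged lactate varies between laboratories, and I can't assume it transfers to PEG. I'll first run both media to day 40 on both formulations, with polyacrylamide alongside.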